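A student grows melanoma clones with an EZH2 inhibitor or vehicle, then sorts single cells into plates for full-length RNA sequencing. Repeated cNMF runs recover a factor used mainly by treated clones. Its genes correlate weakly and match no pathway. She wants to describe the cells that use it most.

Must these cells share a state?

No. NMF can pool cells expressing different gene subsets, so the factor may measure variability that discarding it would hide.

How can she tell?

She should shuffle each gene across cells and refit repeatedly. Compared with null factors, hers should show lower correlation among high-usage cells and track clone dispersion (median distance to the centroid) more strongly.

What else is needed?

This setting is untested, so she needs depth matching and independent support, such as ATAC peak entropy. Replicates should reproduce these properties, though possibly through different genes.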